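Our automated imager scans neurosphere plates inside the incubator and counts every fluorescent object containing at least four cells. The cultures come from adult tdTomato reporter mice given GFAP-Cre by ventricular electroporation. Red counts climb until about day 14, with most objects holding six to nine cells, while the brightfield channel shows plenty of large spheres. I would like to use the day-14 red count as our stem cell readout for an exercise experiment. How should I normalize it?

Objects of six to nine cells after two weeks, beside large spheres in the same wells, have almost certainly stalled. This is typical of cells electroporated from the adult ventricle. They lie mostly in the ependymal layer, despite the GFAP promoter, while the lineage that builds real spheres goes essentially unmarked. No normalization will turn their number into a stem cell count.

For the exercise experiment, label with tamoxifen in GFAP-CreERT2 reporter animals, bearing in mind that deeper astrocytes are marked as well. Set the imager's diameter gate well above a ten-cell cluster before collecting data, and log smaller objects separately. Report full-sized red spheres per mouse and as a fraction of all full-sized spheres.

This behavior has not been checked across many protocols, so test it on your current plates. Passage half the wells and image the rest through day 28. The red clusters should be lost on passage and dwindle to almost nothing if left alone. Run about three tamoxifen-induced mice as a positive control before starting the exercise groups.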